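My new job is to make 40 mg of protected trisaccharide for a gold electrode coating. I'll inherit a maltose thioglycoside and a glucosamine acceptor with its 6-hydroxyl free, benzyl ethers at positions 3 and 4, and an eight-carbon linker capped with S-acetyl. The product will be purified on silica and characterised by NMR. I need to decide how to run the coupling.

Going through the groups, I find the same element in the piece that must leave and in a piece that must survive. A reagent can't know which I mean. If both are there when it arrives, I am relying entirely on a difference in reactivity, and distance along a chain offers no shelter.

For me that means a thiophilic promoter choosing between thioglycoside and thioester. I'd have guessed that the thioester was too feeble a nucleophile, and that guess could cost me the acceptor.

In practice, adding NIS/TfOH or p-TolSCl/AgOTf to such a mixture can yield barely any trisaccharide. Attack on the linker is the probable reason, though it hasn't been demonstrated. Spending the promoter on the donor first can give about 70%, but I'll assume 50% until I've done a pilot.

So the donor goes in alone, in dry dichloromethane over sieves, at −78 °C. Next come 3 equivalents of AgOTf and, five minutes later, 1.0 of p-TolSCl, measured carefully because any surplus would be waiting for the acceptor. If colour or donor lingers, I'll stop and check the reagents. Once both are gone, I'll add 0.9 equivalent of acceptor down the cold wall, warm to −20 °C over an hour, and quench when it has reacted.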